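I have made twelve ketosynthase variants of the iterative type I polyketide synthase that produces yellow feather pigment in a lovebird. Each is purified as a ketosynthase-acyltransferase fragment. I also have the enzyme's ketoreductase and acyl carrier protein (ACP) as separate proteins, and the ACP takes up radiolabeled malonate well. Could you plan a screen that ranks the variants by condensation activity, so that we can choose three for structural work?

First test the wild-type fragment with *E. coli* holo-ACP alongside your excised ACP, at equal holo concentrations. A detached ACP can load normally yet give no product with its own active ketosynthase, making every variant look dead. A naturally free-standing carrier may work where new boundaries and conditions fail, although the evidence is limited to one bird enzyme.

Verify loading of both carriers and ketosynthase priming by mass spectrometry, then screen with a carrier that yields ketosynthase-dependent product. If neither does, suspect the ketosynthase fragment too, and try the intact enzyme before ranking anything.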